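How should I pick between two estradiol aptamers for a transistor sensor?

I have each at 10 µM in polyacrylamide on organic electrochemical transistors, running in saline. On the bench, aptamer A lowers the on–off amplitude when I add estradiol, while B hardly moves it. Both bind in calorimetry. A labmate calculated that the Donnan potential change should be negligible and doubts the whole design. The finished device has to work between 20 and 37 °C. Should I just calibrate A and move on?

Not yet, because you have compared them at only one temperature. A shape-sensitive signal can go silent or change sign with temperature even though the aptamer still binds. The likely explanation is that temperature shifts the unbound fold. If that already resembles the bound fold, little happens, and otherwise binding may compact or extend the layer. B could work well when warmer, and A could invert.

The Donnan estimate does not rule out your design. Neutral ligands can give signals in dilute gels at physiological salt, evidently through capacitance, C ≈ εA/t, where ε is permittivity, A is area and t is layer thickness.

1. Cast at least three gels per aptamer, plus nonspecific DNA controls with the same loading and buffer.
2. Hold the gels themselves at about 18, 21, 25, 30, 35 and 37 °C.
3. At each temperature, repeat blanks until they are steady. Then add estradiol from low to high, waiting 15 minutes each time.
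4. Switch the gate on and off, record the amplitude ΔV, and compute R = ΔV − ΔV₀ against that temperature's blank. Never take absolute values.
5. Where R is well beyond the controls, fit R = Rmax·c/(KD + c), using free concentration c. KD is apparent, as immobilization may weaken the two unequally.
6. Tabulate polarity by aptamer and temperature, adding points near nulls and flips.
7. Pick the one that stays strong with one sign from 20 to 37 °C. If neither does, thermostat away from the null.

Confirm that transfer curve shifts agree with the amplitudes, and that non-faradaic impedance shows the capacitance change flipping when the signal does. At a null, repeat the calorimetry at and around that temperature. Binding with ΔCp = dΔH/dT near zero suggests little refolding, which circular dichroism with and without estradiol can check.

This rests on two cortisol aptamers on one platform, with thickness only inferred, so yours may behave differently.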